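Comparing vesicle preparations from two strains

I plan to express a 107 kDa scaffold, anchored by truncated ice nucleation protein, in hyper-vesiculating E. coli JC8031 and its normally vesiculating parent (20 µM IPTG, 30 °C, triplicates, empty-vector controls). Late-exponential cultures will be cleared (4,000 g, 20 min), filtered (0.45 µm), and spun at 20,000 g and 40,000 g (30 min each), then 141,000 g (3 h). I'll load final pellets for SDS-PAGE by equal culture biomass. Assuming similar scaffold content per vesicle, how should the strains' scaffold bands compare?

Loading by equal culture biomass preserves differences in vesicle yield. With similar scaffold content per vesicle, band intensity should follow the number of vesicles recovered per unit of cells.

Lysis fragments could add scaffold to the pellet, particularly because JC8031 has a leaky Tol-deficient envelope. To account for the expected difference, however, debris would have to rival that strain's abundant vesicles. Mild induction, late-exponential harvest, filtration and two intermediate spins make this unlikely. Residual fragments could modestly inflate the ratio without determining its direction.

The 40,000 g spin will also remove some larger vesicles. Both strains undergo this loss, and erasing a manyfold production difference would require manyfold poorer recovery from JC8031 alone. Their size distributions may differ, but many small vesicles from each should remain for the final spin.

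JC8031 should therefore give a clearly stronger scaffold band near 107 kDa, roughly severalfold or more, in line with its greater recovered vesicle yield. The parent's band may be faint or undetectable, and the empty-vector lanes should lack the scaffold band.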